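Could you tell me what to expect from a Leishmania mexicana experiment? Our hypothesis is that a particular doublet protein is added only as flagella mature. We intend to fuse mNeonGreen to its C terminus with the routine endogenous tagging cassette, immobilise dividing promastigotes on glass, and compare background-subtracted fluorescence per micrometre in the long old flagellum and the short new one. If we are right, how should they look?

Most people would first ask whether the longer flagellum wins simply by being longer, but measuring per micrometre deals with that.

Less obviously, you will be watching for a delay after editing regions that might impose it. If the edit weakens whatever makes a protein wait, the difference between young and mature structures shrinks, although the protein still ends up where it belongs.

Leishmania regulates expression largely after transcription, often through the 3′ untranslated region (UTR) that your cassette replaces. The tag could also obstruct a binding partner. Your hypothesis predicts a brighter old flagellum, but premature entry of the fusion would level the two and lead you to abandon a correct idea.

In Trypanosoma brucei, C-terminal tags can wipe out the old-flagellum preference of late proteins while sparing their axonemal localisation, possibly for one of those reasons. For your species this is only a suspicion. The evidence concerns two related proteins, and one of them keeps its preference for mature flagella when tagged C-terminally in L. mexicana. You may well see your asymmetry, then, but its absence would speak only for that construct.

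Prepare a second line with mNeonGreen at the N terminus and the gene's own 3′ UTR in place. Plot each cell's new-to-old ratio against new flagellum length, separately for the two lines, treating very faint signals as uninformative. Values near one in both would count against your hypothesis. Low values in the N-terminal line alone would suggest late addition hidden by the C-terminal tag, which you should test with an antibody in unmodified promastigotes.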